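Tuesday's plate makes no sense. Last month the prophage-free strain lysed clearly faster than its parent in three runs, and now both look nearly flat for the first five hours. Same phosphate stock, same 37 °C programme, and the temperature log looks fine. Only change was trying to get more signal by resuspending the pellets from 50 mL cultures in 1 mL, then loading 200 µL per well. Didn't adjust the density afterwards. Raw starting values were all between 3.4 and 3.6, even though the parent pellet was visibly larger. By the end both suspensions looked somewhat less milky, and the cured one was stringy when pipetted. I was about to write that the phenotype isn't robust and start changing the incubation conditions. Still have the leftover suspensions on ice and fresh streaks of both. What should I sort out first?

Sort out the starting density, because your reader was almost certainly saturated. Unequal pellets both reading about 3.5 means you hit its ceiling, where many cells can lyse before the number moves. The reduced milkiness and the stringiness, which is released DNA, suggest that lysis happened anyway, so leave the incubation conditions alone.

To confirm it today, dilute the leftovers 1:10, 1:20, 1:50, 1:100 and 1:200 in the same phosphate and read 200 µL of each. The parent should now read higher, and the range where doubling the concentration doubles the blanked OD is your usable range. Don't use those cells for kinetics, as they will have changed on ice.

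Then grow cultures from the fresh streaks, harvest at the same growth phase as last month, and adjust both to the starting OD you used then, or about 0.5 to 0.8 in the plate. Run triplicate wells with buffer blanks and plot the percentage of starting OD. Concentrating further adds no useful signal.

Tuesday's curves can't be rescued by normalising, so record the run as out of range. It doesn't count against your three good runs. If the difference is still missing at the right density, check the harvest phase and buffer pH, then confirm both strains by PCR for the prophage.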